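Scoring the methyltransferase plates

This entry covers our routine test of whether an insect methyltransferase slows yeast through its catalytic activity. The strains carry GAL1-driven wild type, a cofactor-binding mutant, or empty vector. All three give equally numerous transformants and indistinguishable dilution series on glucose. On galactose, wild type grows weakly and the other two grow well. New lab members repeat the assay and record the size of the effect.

1. Look at glucose before scoring. With very potent enzymes, promoter leak can inhibit the wild-type strain there, and induction can stop even the mutant, making glucose the plate to score. Our strains are indistinguishable on glucose and the induced mutant is healthy, so the standard galactose reading applies.
2. Start fresh, independent transformants in selective glucose medium. This keeps expression low and prevents one odd clone from deciding the outcome.
3. Set each culture to an OD600 of 1.0 and prepare a fivefold series, so that corresponding spots receive similar cell numbers.
4. Apply 4 µL per spot to selective plates of each sugar, and keep them at 30°C for three to five days. Include the vector on both, because the sugar itself affects growth.
5. Count the dilution steps, k, separating wild type from mutant on galactose. Record about a 5^k-fold difference, since each step is fivefold.
6. Verify mutant protein after a short induction, because an absent protein would also permit growth. If it is comparably expressed, report support for catalysis-dependent inhibition.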